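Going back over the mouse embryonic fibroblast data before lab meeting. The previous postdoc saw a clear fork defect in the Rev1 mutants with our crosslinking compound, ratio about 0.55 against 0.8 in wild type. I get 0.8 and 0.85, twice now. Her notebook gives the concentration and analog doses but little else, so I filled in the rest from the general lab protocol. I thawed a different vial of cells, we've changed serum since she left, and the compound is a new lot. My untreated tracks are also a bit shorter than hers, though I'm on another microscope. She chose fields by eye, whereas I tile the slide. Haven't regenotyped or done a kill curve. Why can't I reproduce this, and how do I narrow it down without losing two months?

My best bet is that your forks are seeing less damage than hers, through either treatment timing or the new lot. Your wild type resembles hers, but 0.85 could be close to no response. Check your untreated ratios today. If they are also around 0.85, you have no evidence that the compound acted.

I'd rank the causes this way.

1. The exposure differs. If your compound needs activation, lesions may take hours to form, so adding the second label straight away can make a mutant look normal. She may have waited after washout, a step a general protocol would omit. Pretreatment, drug during the second pulse and drug between pulses also give different ratios, and pretreatment can shorten both tracks, hiding a defect. Ask her for timing, including any wait, pulse lengths, solvent and any activation step. Make fresh stock and compare it with the old lot if any remains.
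2. The vial is wrong, mixed or adapted. Genotype both lines now, test for mycoplasma and thaw her earliest vial. A correct genotype won't exclude adaptation.
3. The scoring differs. Choosing fields by eye can exaggerate an effect, while different rules for very short second tracks can hide one. Rescore her raw images blind using your rules, and have a colleague score yours. This costs no cells, so do it first. Mostly separated colors in her images would suggest an unlabeled interval.
4. The serum has changed growth or drug availability. Test this last, using the old lot if available.

The microscope shouldn't alter a ratio much, and your shorter tracks may just reflect pixel calibration or spreading.

This week, run a kill curve on wild type and both mutant vials, with cisplatin as a reference. Mutants that are hypersensitive to cisplatin but not your compound point to the compound. Hypersensitivity to neither points to the cells, and to both points to timing or scoring.

Next week, run fibers on the validated cells with vehicle, her dose and three times her dose, using her timing. Failing that, try drug during the second pulse, and test for a lag at her dose: 30 minutes of CldU, an hour of drug, zero, one or three drug-free hours, then 30 minutes of IdU. Match vehicle to each wait and divide median IdU length by median CldU length, since the colors needn't touch. Keep the shortest wait that separates the genotypes, as longer ones risk fork collapse.

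If the cells and compound check out but blind scoring still shows no defect, her effect may be smaller or more conditional than it looked. At lab meeting, present it as not yet reproduced, with this two-week plan.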